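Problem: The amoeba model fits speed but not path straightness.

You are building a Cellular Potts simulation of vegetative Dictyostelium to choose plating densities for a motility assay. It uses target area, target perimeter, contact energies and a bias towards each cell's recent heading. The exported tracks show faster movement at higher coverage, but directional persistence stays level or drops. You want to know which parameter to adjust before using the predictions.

The telling detail is that the cells gain speed without holding their course any longer. This can happen when simulated amoebae come apart and travel through one another. Area and perimeter targets do not prevent it, and tuning against centroid tracks will not reveal it.

Diagnosis: Display a crowded run with a distinct colour for each amoeba. Count connected regions per cell, treating periodic edges as joined, and plot the share with multiple regions against coverage.

Remedy: Leave the parameters as they are, turn on a connectivity constraint, and regenerate the full speed curve. Be prepared for its slope to change sign. Next, confirm that a single amoeba still moves realistically, because some of its moves will now be refused. Recalibrate if required.

Interpretation: If the fragments and the extra speed go away together, discard the original predictions. If intact amoebae still speed up, test the model's other terms individually. The settings at which this fault appears are not well mapped, so repeat the comparison over the propulsion strengths and contact energies you intend to use.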